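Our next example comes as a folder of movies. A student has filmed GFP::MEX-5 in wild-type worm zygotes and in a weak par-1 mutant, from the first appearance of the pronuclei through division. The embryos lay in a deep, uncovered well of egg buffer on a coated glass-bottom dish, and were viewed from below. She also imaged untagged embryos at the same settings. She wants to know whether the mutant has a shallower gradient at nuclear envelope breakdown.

Now, young embryos and a weak par-1 allele should make you ask what was pressing on them. On an agarose pad, the coverslip squeezes the egg. Wild type generally copes, but a weak mutant squeezed while establishing polarity can give variable results. The evidence for that is limited to one allele, but with such a mount we would take the precaution of keeping only embryos that had reached pronuclear migration before the coverslip went on.

Look at where her embryos were, though. They lay in an open well with only buffer above them. Nothing compressed them at any stage, so starting young is no reason to exclude them. She can analyze the movies in the ordinary way.

First, she finds nuclear envelope breakdown in each movie and takes the midplane image from that moment. She uses the same landmark for everyone, because a weak gradient can fade during mitosis, and a difference in timing could pass for a difference in genotype.

Second, she draws a wide stripe down the long axis and averages the intensity across its width. She scales position from zero at the anterior pole to one at the posterior pole, so that long and short embryos line up.

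Third, she chooses an anterior window and a posterior window and keeps them fixed for all embryos. Call their mean intensities A and P.

Fourth, she measures the background, B, in her untagged embryos, and calculates (A − B)/(P − B) for each tagged one. A value near one means there is no gradient. If she wants an experimental reference for that, she can deplete PAR-1 by RNAi.

Finally, she plots one point per embryo and compares the genotypes, reporting the spread and the difference in means with its confidence interval. If the mutant ratios sit convincingly closer to one, she concludes that the gradient is shallower.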